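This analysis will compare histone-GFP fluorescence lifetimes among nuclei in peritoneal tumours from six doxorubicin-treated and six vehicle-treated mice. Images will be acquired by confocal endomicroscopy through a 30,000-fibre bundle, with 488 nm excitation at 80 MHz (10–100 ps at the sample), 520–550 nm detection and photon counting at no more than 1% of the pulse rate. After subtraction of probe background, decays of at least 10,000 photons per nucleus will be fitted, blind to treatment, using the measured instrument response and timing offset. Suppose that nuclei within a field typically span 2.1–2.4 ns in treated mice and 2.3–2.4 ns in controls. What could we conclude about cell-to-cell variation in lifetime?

I start by asking what identical nuclei would look like. With 10,000 photons, lifetime precision is at best about 1%, and realistically around 0.03 ns. That could explain much of the controls' 0.1 ns span, but hardly a span three times wider that extends only downwards.

Could the bundle create the difference? Its cores vary in background and timing, and the glass broadens pulses. But the measured response, timing offset and background subtraction address those effects, and low counting rates make pile-up negligible. Residual errors would need to reach about 0.2 ns in treated mice while staying within 0.1 ns in controls imaged through the same optics. Unless treated nuclei are far dimmer, I find that implausible.

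I also wonder about light that only treated tumours contain. Doxorubicin's short-lived fluorescence could lower the fitted value, especially in nuclei with little GFP. It would need to supply very roughly a fifth of the photons, yet it is weak, strongly quenched in DNA and mostly emitted beyond 550 nm. I expect a minor contribution, and could check that the short lifetimes are not confined to the faintest nuclei.

I would conclude that treated tumours show real cell-to-cell variation in lifetime beyond the measurement scatter, with some nuclei resembling controls and others shortened by about 0.2–0.3 ns. The likeliest explanation is unequal FRET from differing amounts of chromatin-bound doxorubicin. The data do not distinguish delivery, efflux and chromatin state as causes, nor establish any biological variation among control nuclei.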